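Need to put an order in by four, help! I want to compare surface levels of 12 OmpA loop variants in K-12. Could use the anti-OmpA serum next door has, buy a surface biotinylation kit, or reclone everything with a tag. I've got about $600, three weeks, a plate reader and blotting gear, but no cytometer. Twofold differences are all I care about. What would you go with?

I'd order proteinase K and a little PMSF only if your variants carry inserts known to be cleavable. Otherwise, spend the money on sarkosyl and gel supplies, and compare folded OmpA in outer membrane preparations. It is abundant enough to see twofold changes by Coomassie.

Loop changes can alter serum binding, biotin reagents can enter the periplasm and depend on available lysines, and recloning would eat your three weeks.

1. Express the variants in an ompA deletion, with wild type and empty vector controls. Order that strain today if you lack it.
2. Sonicate matched 25 mL cultures, clear unbroken cells and pellet membranes, ideally at 100,000 g for 45 minutes.
3. Extract with 0.5% sarkosyl for 30 minutes at room temperature and pellet again.
4. Run boiled and unheated samples. Folded OmpA runs near 30 kDa and unfolded near 35 kDa. Quantify the folded band against total lane protein across three cultures.

This measures outer membrane assembly, a good proxy for surface level, though a variant that is unstable in SDS will read low. Without a suitable centrifuge, blot unheated and boiled lysates with the neighbours' serum, provided it recognizes the unchanged periplasmic domain. Ask them what it was raised against before four.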